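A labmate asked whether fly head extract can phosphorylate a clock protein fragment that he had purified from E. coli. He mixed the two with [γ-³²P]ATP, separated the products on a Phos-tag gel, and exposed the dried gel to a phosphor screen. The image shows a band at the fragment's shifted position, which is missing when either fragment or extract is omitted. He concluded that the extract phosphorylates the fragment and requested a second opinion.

Phos-tag slows a phosphorylated protein regardless of when it acquired the phosphate. A stained or immunoblotted shift can therefore include phosphorylation by E. coli, and needs a measured baseline.

His image, however, records radioactivity from ATP supplied during the reaction. Any phosphate from the bacteria is unlabeled and contributes no signal. His omission controls also show that the band requires both fragment and extract.

The conclusion stands without pretreating the substrate. He should present the image with its controls and report that the extract phosphorylates the fragment.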